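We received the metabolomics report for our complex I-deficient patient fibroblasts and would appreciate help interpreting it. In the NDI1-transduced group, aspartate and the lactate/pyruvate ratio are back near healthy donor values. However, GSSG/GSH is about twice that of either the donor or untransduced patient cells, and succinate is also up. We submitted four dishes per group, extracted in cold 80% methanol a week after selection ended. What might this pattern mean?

Most likely, NDI1 has restored NADH oxidation, explaining the aspartate and lactate/pyruvate recovery, but is supplying electrons faster than complexes III and IV can clear them. An over-reduced ubiquinone pool would slow succinate oxidation and favor superoxide formation, raising GSSG/GSH.

The glutathione result is the least secure, because GSH oxidizes during methanol extraction and drying. Repeat it with N-ethylmaleimide in the wash and extraction, using three independent transductions. Include an identically selected empty-vector control, since lingering selection stress could also contribute, and allow two to three weeks of recovery.

The most informative addition is an NDI1 dose series. If succinate and GSSG/GSH track expression, use the lowest dose that restores aspartate. If they do not, check respiration through complexes II to IV for a downstream limitation.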